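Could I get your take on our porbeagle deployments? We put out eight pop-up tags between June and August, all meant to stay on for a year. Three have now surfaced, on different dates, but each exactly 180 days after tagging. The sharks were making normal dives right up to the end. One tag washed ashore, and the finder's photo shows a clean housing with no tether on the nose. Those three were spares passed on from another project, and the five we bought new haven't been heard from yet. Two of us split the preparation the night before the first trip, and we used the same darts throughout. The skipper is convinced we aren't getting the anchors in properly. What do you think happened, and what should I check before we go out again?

Those three tags were almost certainly still programmed for the other project's 180-day release. Poor anchoring would give scattered dates, and a pulled dart normally leaves the tether on the tag. A bare nose after normal diving is what a scheduled release looks like, so nothing here points to your anchoring.

Most likely the spares were missed when you split the preparation. Alternatively, the new settings were entered but never saved to the tags, or one of you used an old template. Check the release reason in the transmitted status messages, then compare your programming records with the other project's by serial number. Ask for the beached tag back too, since it should hold both its settings and the full archive.

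Silence from the five new tags is what you'd expect if they're still attached. Any that are past day 180 have probably escaped the problem, but check their files and keep your Argos account active. If the spares really were set for a year, send the recovered tag to the manufacturer.

Before the next trip, load one agreed configuration, then have the other person reconnect each tag and read back the release interval or date, clock, premature release settings and start mode. Save that report for every tag. You should still get three useful six-month tracks from these.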